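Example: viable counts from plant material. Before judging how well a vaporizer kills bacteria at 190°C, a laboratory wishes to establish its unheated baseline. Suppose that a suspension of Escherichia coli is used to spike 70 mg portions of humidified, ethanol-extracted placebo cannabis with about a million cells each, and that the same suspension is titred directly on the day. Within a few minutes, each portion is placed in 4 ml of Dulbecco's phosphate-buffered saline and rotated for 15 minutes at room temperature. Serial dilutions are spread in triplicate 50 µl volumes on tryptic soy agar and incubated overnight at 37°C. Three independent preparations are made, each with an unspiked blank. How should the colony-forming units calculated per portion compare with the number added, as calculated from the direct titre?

The calculated count should be close to the number added, about a million colony-forming units per portion, with perhaps a modest shortfall from cells retained on the plant material.

Nothing in this procedure is likely to kill many cells. The material is moist and unheated, contact lasts only minutes, and E. coli tolerates buffered saline well. Fifteen minutes at room temperature is also too short for appreciable growth. Freshly applied cells have had little opportunity to dry or attach firmly, so rotation in a large excess of liquid should release most of them.

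Cannabis does contain antibacterial compounds, which raises the question of whether the material itself could lower the count. For that to happen, an active concentration would have to kill within minutes or persist on the plates. Ethanol extraction removes most cannabinoids and terpenes, the outer membrane of E. coli makes it largely insensitive to cannabinoids, and any residue is greatly diluted before plating. An appreciable loss by this route is unlikely.

Complete recovery into 4 ml would give about 250,000 CFU per ml, so 50 µl of a hundredfold dilution should yield roughly 125 colonies. Multiplying the mean plate count by 100 for the dilution and 80 for the volume gives the count per portion. The blanks should contribute few or no colonies at that dilution, and the three preparations should provide a baseline near 6 log10 CFU for the heating experiment.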